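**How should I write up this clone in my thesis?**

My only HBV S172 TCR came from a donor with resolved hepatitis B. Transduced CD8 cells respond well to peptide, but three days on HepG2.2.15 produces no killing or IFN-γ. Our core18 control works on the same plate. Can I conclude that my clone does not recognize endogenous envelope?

HepG2.2.15 can strongly stimulate core18 T cells while failing to trigger a working S172 TCR, so that conclusion is premature. Low envelope plus modest avidity may be responsible, possibly with a contribution from cell background, though evidence is sparse.

Test both possibilities by repeating the assay with high-envelope HepG2-SML and with HLA-A2-expressing HeLa transfected with S, each beside an antigen-negative counterpart. Measure killing and IFN-γ. A specific response on either demonstrates endogenous recognition. Write "does not recognize" only if your clone fails on a target that specifically activates another S172 TCR.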